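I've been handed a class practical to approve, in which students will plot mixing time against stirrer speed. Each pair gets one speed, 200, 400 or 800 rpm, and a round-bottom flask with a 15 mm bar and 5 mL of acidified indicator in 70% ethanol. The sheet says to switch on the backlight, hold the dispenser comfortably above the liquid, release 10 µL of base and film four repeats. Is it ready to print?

The sheet specifies how the bulk liquid moves, but leaves the addition's entry to each person's hand. Stirring can't spread material until it has caught hold of it. Something released at the surface probably sits there for a while, whereas something dropped from higher up sinks straight into the flow.

"Comfortably" could mean almost touching for one pair and several centimetres up for another. A high hand at 400 rpm could then tie with a low hand at 800, and the class would decide that faster stirring achieves nothing. Reverse the hands, and they would greatly overrate it. Repeats won't expose this if each pair keeps its own habit.

I can't treat that as minor noise. At the upper two speeds, falling 3.5 cm divides the mixing time by about five to eight, while doubling the rpm divides it by three to five. Nor can I correct everyone by one factor afterwards, since the fall gives no advantage at 200 rpm.

I'll revise the sheet before it goes out. Dispensers will be clamped at 0, 1.75 or 3.5 cm, measured from the liquid surface, and every pair will do four drops from each height at their assigned speed. They'll film at 240 frames per second and time the 95% approach to uniform colour. The class will then plot three curves, one per height, with standard deviations on every point.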